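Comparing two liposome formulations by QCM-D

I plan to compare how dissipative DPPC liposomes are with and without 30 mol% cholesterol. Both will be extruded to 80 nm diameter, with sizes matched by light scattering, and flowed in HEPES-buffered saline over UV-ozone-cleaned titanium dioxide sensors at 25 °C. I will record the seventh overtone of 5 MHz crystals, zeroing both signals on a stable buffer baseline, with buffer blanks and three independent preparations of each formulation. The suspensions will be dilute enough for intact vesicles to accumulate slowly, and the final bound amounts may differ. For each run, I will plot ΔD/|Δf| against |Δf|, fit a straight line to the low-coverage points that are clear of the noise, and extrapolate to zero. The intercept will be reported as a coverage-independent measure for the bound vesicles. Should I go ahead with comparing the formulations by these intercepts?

The ratio ΔD/|Δf| usually falls as vesicles accumulate, because neighbours shield one another from the oscillating flow. Comparing endpoints would therefore mix up formulation and coverage. Extrapolating to zero |Δf| addresses this by estimating the response of isolated bound vesicles, so different final amounts are no obstacle. You also don't need |Δf| to be a true mass, only to approach zero as coverage does.

Rupture would undermine the comparison, since bilayer patches dissipate far less than vesicles. However, titanium dioxide generally leaves phosphatidylcholine vesicles intact in this kind of buffer. Pure DPPC is in the gel phase at 25 °C, and the cholesterol mixture is also a highly ordered, robust membrane, so I would expect both to survive adsorption.

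Size could also mislead you. At 35 MHz, the shear wave penetrates about 90 nm into water, which is comparable to your vesicle diameter, and the ratio is sensitive to how far a particle extends from the surface. But you are matching sizes by light scattering and using the same overtone throughout. Cholesterol may change how much a vesicle flattens or how firmly its contact resists rocking, but those effects are part of how dissipative the bound vesicle is. They would complicate extracting a bending modulus, which you aren't proposing to do.

The remaining concern is that a ratio becomes unstable when its denominator is tiny. Your stable baseline, blanks and exclusion of points near the noise deal with that, while slow adsorption should leave plenty of usable points at low coverage. Dilute suspensions also make a bulk viscosity contribution unlikely. Successive points within a run are correlated, but your three independent preparations provide the replication needed to judge a difference between formulations.

Yes, go ahead and compare the intercepts as planned. I am fairly confident that they will give you a sound, coverage-independent comparison of how dissipative the two kinds of bound vesicle are under these conditions.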